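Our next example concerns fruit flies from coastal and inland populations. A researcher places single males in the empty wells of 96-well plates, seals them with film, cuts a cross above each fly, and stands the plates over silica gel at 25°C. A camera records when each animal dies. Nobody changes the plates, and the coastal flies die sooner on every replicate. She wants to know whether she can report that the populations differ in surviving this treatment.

She should compare the survival curves as usual and report the difference. Plot a Kaplan–Meier curve for each population, treat any fly alive when filming ends as censored, and use a log-rank test, stratified by plate if both populations share each plate.

Now, some of you will be uneasy about flies left under film. When is that worry justified? It applies when they live for weeks on moist food. Water condenses inside those wells and appears to cause accidental deaths, more in some strains than in others, so a housing effect can pass for a difference in ageing. In that setting you would supply fresh plates every two to three days.

But look at what she put in the wells. Each contains a fly and nothing else, and the surrounding air is dried by silica gel. There is no moist food to supply droplets. Dryness without food is the very stress she intends to measure, and transfers would only interrupt it and add handling. Her design stands, and the inland males withstand these conditions longer.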